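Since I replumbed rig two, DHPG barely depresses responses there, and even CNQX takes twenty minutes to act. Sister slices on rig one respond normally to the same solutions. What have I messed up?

My bet is that drug is reaching the slice too slowly, since CNQX should act within about five minutes. The likeliest cause is extra dead volume from longer or wider tubing or a large bubble trap, which would dilute a brief DHPG application. Next come reduced flow and solution bypassing the slice.

With no slice present, measure the outflow for a minute, then time dye from the reservoir on both rigs. If flow is below 2 to 3 ml/min, check for kinks and the wrong pump tubing. If dye arrives late or builds gradually, shorten the line and reduce the trap and bath volumes. If it skirts the slice position, put the inlet and suction on opposite sides.

Should the dye look normal, fit fresh tubing copied from rig one. Retest with CNQX before using more DHPG.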